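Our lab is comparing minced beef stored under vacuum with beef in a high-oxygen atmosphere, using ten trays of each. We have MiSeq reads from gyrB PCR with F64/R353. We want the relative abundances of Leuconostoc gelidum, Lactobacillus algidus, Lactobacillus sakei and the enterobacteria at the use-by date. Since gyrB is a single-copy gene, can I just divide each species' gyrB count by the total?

No, because for two of your species most of the signal lies in another gene. F64/R353 also picks up parE, a paralogue of gyrB, in Firmicutes. Expect it to account for 60–90% of L. gelidum reads and around 80% of L. algidus reads. Leaving it out shrinks those counts 2.5- to 10-fold and about fivefold, respectively. L. sakei shrinks only 1.4-fold and the enterobacteria lose nothing, so both would look more important than they are.

Build a reference containing both genes from several genomes per species, and classify against the whole of it. Then use this formula for each tray:

Species proportion = (species gyrB + species parE) / (total gyrB + total parE).

Although this sounds like counting cells twice, the sums follow qPCR roughly as well as 16S does, without evident inflation. Leave them unhalved.

Make sure each species' parE fraction is similar across trays. The supporting evidence is limited, and Leuconostoc may still come out low, so check a few trays by qPCR and report the values as semiquantitative.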